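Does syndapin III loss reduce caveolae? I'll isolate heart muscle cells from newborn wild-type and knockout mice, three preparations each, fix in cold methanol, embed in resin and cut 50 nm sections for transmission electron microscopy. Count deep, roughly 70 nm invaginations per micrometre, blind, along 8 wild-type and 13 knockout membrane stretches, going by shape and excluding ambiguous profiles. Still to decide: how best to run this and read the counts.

Replace the methanol before collecting any cells, or the counts will be uninterpretable. Methanol extracts lipids and precipitates proteins, destroying the membrane outline that identifies a 70 nm caveola. Treating both genotypes alike and counting blind cannot recover lost structures, so both could score near zero.

Fix in buffered glutaraldehyde, postfix with osmium tetroxide, then dehydrate and embed. Any modest reshaping by aldehyde should affect both groups similarly. Thin sections miss many caveolar necks in both, so treat densities as relative. Sample more stretches, randomly and evenly across preparations, and compare the three preparation means per genotype. Consistently fewer invaginations per micrometre in knockouts would then indicate that syndapin III loss reduces caveolae.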